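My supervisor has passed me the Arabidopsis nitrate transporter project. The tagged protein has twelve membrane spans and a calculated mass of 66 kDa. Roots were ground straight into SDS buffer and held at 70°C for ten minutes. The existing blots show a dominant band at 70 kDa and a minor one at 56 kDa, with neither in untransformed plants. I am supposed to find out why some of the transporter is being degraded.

I do not yet know that anything is degraded. Membrane helices bind SDS unusually, so intact transporter could run at 56 kDa. Meanwhile, hot SDS could have converted most of it into the 70 kDa band. Aggregates can be sharp and far short of double size, and untransformed plants would lack them too.

The deciding experiment is to prepare one batch of roots both ways. For the gentle half, I will homogenize cold with protease inhibitors, clear the debris, and collect membranes at 100,000 g for 30 minutes at 4°C. They will go into buffered saline with inhibitors and 1% dodecyl maltoside overnight at 4°C. After another spin, the supernatant will stand overnight in reducing SDS buffer at room temperature.

If signal moves into the lower band, the upper one was probably aggregate. Holding mild extract at 37°C for 0 to 2.5 hours should then build it up again. Aggregate sizes are poorly charted across proteins, so I must rely on my own lanes. I will also check the lower band for both termini before calling it intact or cleaved.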